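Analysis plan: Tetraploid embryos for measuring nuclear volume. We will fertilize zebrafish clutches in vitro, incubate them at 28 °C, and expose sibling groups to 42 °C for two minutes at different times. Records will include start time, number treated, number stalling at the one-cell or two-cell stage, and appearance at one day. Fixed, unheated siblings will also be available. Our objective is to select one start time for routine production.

These counts arise from two separate processes, genome doubling and stage-dependent heat injury, so neither stall frequency nor stall type will stand in for health. We will pool both clean stall types and compare, within clutches, normal day-old tetraploids per stalled embryo and per treated embryo. Starts will include 13 and 22 minutes and two-minute steps around 18, without interpolation. We expect tolerance to peak near 18, in the narrow interval separating pronuclear fusion from prophase, which stained siblings will locate. Better overall yield there is not established, so the per-treated figure will decide.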